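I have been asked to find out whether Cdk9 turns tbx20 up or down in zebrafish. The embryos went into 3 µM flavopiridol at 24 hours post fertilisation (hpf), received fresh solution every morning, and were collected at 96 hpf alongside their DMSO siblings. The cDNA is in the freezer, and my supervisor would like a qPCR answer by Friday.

Three days separate first dose and harvest, which is long enough for adaptation. Despite fresh drug, polymerase II Ser2 phosphorylation can recover by 96 hpf while Cdk9 accumulates and gata4 flips from low to high. My gene might flip too. I need treated and vehicle siblings at about 27 hpf and at harvest, measuring tbx20 and phospho-Ser2 in each. I will read direction from the early RNA, provided phosphorylation is down then. A late blot alone cannot reassure me, since transcripts in cancer cells can rebound under continuing suppression by other CDK inhibitors.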